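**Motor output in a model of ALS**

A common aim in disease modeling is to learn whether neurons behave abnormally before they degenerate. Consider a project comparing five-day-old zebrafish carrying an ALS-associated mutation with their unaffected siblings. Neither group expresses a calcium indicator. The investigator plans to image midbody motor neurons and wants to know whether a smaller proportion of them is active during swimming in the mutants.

The comparison depends on filling a broad sample of motor neurons in each animal. Cutting away muscle to reach the nerves adds fine surgery that the labeling does not need. At 4–6 days, an acetoxymethyl (AM) ester dye applied to skinned, intact midbody muscle labels most nearby motor neurons.

Prepare 50 µg of dye in 20 µL of 1:4 Pluronic F-127:DMSO and dilute it 1:50. Under anesthesia, skin both midbody flanks, apply the solution for one hour, and rinse thoroughly in zebrafish Ringer's solution. For activity, use Calcium Green-1 AM, withdraw the anesthetic, and image the paralyzed larva at 20 Hz alongside a motor nerve recording.

Coverage is judged with Rhod-2 AM, which can be distinguished from GFP. It reaches roughly 85% of marked motor neurons, and about 5% of the cells it labels are unmarked. These values have not been established for Calcium Green-1.

Because unequal loading could resemble a disease effect, compare Rhod-2 labeling in a few GFP-marked fish of each genotype. If both load well, record both groups with their muscle intact.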